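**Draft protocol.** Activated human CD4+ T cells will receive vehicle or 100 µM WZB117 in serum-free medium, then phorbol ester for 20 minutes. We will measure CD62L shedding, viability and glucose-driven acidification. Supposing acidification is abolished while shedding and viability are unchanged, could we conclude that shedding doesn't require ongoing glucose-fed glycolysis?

**Comments.** One inhibitor stands for one pathway here, which misleads when a lost response really reflects collateral damage. Liposomes meant to kill a mouse's abdominal macrophages, for instance, also kill liver macrophages, confusing the blame.

Likewise, WZB117 can lower these cells' respiration from 1 µM, probably off-target, while fully blocking glycolysis only near 100 µM. Reports vary, so anyone explaining a lost function should titrate against both rates, and may find no selective dose.

Your supposed outcome, however, leaves no loss to misassign. Shedding proceeds without glycolysis, whether or not respiration also falls.

1. Run the protocol as drafted.
2. Compare drug with vehicle within each donor.
3. If the result is as supposed, draw your conclusion for these 20 minutes.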